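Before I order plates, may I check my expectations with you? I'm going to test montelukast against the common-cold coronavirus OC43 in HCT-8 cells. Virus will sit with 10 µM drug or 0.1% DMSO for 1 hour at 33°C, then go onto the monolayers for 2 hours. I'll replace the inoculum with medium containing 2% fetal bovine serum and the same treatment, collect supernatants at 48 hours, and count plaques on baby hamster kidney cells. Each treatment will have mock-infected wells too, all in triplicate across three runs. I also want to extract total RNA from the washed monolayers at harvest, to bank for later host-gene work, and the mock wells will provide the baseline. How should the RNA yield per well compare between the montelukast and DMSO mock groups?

Total RNA from a washed monolayer is mostly ribosomal, so yield follows the number of attached cells and their ribosome content. The mock groups contain no virus and, with solvent matched at a well-tolerated 0.1%, differ only in montelukast exposure.

If the experiment misled despite normal-looking mock wells, the likeliest hidden cause would be drug-induced slowing of growth or loss of cells that were then washed away. Either could reduce both RNA and virus yield. Montelukast is lipophilic and strongly albumin-bound, so 2% serum leaves more of it free than full growth medium does. However, marked toxicity in epithelial lines generally requires roughly tens of micromolar or more, and 2% serum still supplies albumin on the order of 10 µM, enough to bind a substantial share of the drug. Established monolayers in low serum also grow slowly, leaving little room for mild growth inhibition to open a large gap. A difference clearly beyond extraction scatter would require losing roughly a quarter of the cells or their RNA, which is unlikely at this dose.

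Montelukast could also alter host transcription without killing cells. That matters for the later gene work and justifies keeping a separate mock baseline for each treatment. Messenger RNA is only a few percent of the total, however, so changes in particular transcripts would barely affect yield.

The montelukast and DMSO mock wells should therefore give about the same RNA yield per well, and the same plate format and well numbers will serve for both. Recording the yields before normalising concentrations will also provide a rough check that any fall in virus titre occurred with the monolayer intact.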